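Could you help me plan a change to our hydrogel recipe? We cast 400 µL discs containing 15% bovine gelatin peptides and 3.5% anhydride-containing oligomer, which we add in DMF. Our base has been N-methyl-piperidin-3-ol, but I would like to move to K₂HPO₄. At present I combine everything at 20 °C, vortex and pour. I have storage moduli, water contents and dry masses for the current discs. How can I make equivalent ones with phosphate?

The change that matters most is to mix the phosphate with the peptide until clear before any oligomer goes in. Concentrated K₂HPO₄ causes a white precipitate, probably through local salting out. With your current routine, cross-linking would start around that material and leave uneven discs with a lower modulus.

1. Prepare 37.5% (w/v) peptide, 0.87 M K₂HPO₄ and 7% oligomer in DMF. Do not substitute K₃PO₄, which gives weaker gels even when premixed.
2. Add 40 µL of phosphate to 160 µL of peptide, giving 174 mM phosphate and 30% peptide. Expect cloudiness, and keep the full dose, because the base holds the amines in their reactive, unprotonated form.
3. Mix thoroughly for at least 30 s, and keep going until the liquid is completely clear. Try this on a spare aliquot first, since redissolution needs confirming for your gelatin.
4. Add 200 µL of oligomer and start the timer. This halves the premix concentrations and gives your usual peptide and oligomer contents.
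5. Vortex for 5 s and fill the mould promptly.
6. Allow about three times your usual gelation time. Establish the pouring window and full curing time with a test disc or rheometer time sweep.
7. Wash the discs and compare their swollen storage modulus, water content and salt-corrected dry mass with organic-base controls. They should be broadly similar, although a pre-derivatised oligomer may give less dry mass.

If a disc is weak, first ask whether its premix had really cleared. Avoid saving the phosphate until the end. That order has not been tested separately, but it would leave the precipitate dissolving while the reaction runs.

The evidence for premixing is limited to one formulation, so cast a few discs by your old all-at-once routine with phosphate to see how much it matters in yours.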